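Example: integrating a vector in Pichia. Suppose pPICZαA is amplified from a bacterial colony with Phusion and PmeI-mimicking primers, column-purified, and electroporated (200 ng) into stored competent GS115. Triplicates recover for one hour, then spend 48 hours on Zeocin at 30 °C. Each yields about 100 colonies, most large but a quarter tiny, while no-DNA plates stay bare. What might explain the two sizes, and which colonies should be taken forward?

I start with what entered the cells. Primers mimicking a PmeI cut should give a linear vector with ends in the AOX1 promoter, ready to recombine there. It has no yeast replication origin, so lasting resistance normally requires integration.

Could circular plasmid from the bacterial colony explain a second population? It would survive column purification, but should be a trace beside the PCR product, and circles integrate poorly. I can't see it supplying a quarter of the colonies.

Could the tiny ones be untransformed cells escaping weak selection? The bare no-DNA plates argue against that, so they probably did receive DNA. Unintegrated copies can briefly supply the Zeocin-binding protein, allowing some divisions before it is diluted away. Alternatively, since 48 hours is early for Pichia, some may be real integrants that started late or express resistance weakly. Copy number can influence growth too, but size alone can't establish it, and I wouldn't assume all the large colonies are multicopy.

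My reading is that the large colonies are mostly stable integrants, while the tiny ones are probably transiently resistant cells mixed with some slow integrants. I'd take forward about eight to twelve large, well-separated colonies, restreak them on fresh Zeocin, and confirm integration by PCR across an AOX1 genome–vector junction. Because the vector was amplified, I'd sequence the relevant cassette in the clones I keep. Restreaking a few tiny colonies would show whether they are abortive, but with about 75 large ones per plate, they aren't needed.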